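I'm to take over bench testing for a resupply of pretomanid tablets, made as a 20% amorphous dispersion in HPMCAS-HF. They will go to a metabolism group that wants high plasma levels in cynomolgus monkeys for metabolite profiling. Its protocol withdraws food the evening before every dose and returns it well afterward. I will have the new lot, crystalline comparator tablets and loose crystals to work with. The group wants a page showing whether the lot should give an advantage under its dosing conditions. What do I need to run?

My first thought is about meals. If these tablets were going into fed monkeys, one run at pH 5.8 could flatter them, since their release falls to about crystalline solubility at pH 5.0–5.5 and the fed intestine is reported to span pH 5–6. But this protocol puts every dose into an empty stomach, and my page only has to speak to that. The ordinary fasted test answers the question.

First I need a yardstick. I'll stir excess crystals in fasted intestinal medium for 48 hours at 37 °C, ultracentrifuge, and assay the supernatant. That concentration is Cs.

Next I'll set the load at about twice Cs times the final volume. With too little drug in the vessel, even complete release could never show supersaturation. The comparator gets the same amount of drug.

I'll use paddles at 37 °C and 75 rpm. Going up to 150 rpm could disguise slow release from a tablet that gels.

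Each tablet will spend one hour in FaSSGF at pH 1.6 and then pass into fasted intestinal medium at pH 6.5. I'll sample through the intestinal stage, remove the solids and measure dissolved drug, C.

Then I'll plot S = C/Cs against time for both products. I want to see how quickly each climbs and where it levels off. A plateau above 1 means sustained supersaturation.

As usual, I'll look at the undissolved material by microscopy or X-ray diffraction. Finding crystals would not be enough to reject the lot, because a dispersion can crystallize in gastric medium and still beat crystalline drug in fasted animals.

The page will carry the two curves and a description of the residue. If the new lot supersaturates and stays above the comparator, I'll recommend sending it to the metabolism group.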